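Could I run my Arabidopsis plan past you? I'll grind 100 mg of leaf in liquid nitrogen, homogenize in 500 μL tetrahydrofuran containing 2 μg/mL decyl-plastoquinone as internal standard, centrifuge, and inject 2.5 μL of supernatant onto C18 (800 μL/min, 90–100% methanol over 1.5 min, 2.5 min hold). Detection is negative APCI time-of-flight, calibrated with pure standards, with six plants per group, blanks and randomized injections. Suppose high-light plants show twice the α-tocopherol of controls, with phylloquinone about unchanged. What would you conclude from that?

Let's start with what this method needs from a sample. The compounds must dissolve, survive briefly in the extract and ionize much as the pure standards do. Soft Arabidopsis leaf suits that well. Our 100 mg brings roughly 90 μL of water, which mixes with the tetrahydrofuran and leaves a good solvent for both compounds. There is little storage oil or tough tissue to interfere, and injecting only 2.5 μL limits peak distortion.

We should ask whether pure standards represent a stressed leaf extract, since a fast gradient allows pigments and lipids to coelute, and decyl-plastoquinone won't track tocopherol perfectly. To invent our result, though, the matrix would have to change tocopherol's relative response twofold between groups of the same tissue. APCI is fairly resistant to matrix effects, so that is unlikely, and steady phylloquinone argues against a general recovery or normalization shift. Detector saturation would tend to shrink the increase.

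We also rely on fresh weight meaning the same thing in both groups. High light can reduce water content, but a shift of roughly 10–20% cannot produce a doubling, and simple concentration would raise phylloquinone too.

Finally, could tocopherol oxidize in the tetrahydrofuran? We would need control extracts to lose half their tocopherol relative to the high-light extracts. With fresh solvent shared between groups, prompt handling and randomized injections, that is improbable.

So we can conclude that high light roughly doubled α-tocopherol per unit fresh weight, while phylloquinone showed no appreciable change. That fits tocopherol's role in protecting chloroplast membranes and phylloquinone's role as a photosystem I cofactor. We have measured pool sizes, so the result doesn't separate increased synthesis from reduced turnover, but the selective accumulation is a sound reading.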